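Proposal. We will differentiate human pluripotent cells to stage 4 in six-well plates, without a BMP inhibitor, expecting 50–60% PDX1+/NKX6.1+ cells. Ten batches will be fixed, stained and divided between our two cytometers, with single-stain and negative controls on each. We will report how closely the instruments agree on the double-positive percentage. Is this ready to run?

Review. Counting an intermediate invites caution, because it exaggerates success whenever the conclusion concerns something the cells have yet to do. Progenitors made without BMP inhibition can express intestinal CDX2 alongside both pancreatic markers, and then produce very few beta-like cells.

That may well be true of these batches. However, the conclusion here concerns agreement between instruments. Both receive the same fixed suspension, and a double-positive cell should register on both, whatever it might have become. Poor endocrine potential cannot change the answer.

The plan is ready. Acquire each pair on the same day, gate against the controls, and report the mean difference and limits of agreement.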